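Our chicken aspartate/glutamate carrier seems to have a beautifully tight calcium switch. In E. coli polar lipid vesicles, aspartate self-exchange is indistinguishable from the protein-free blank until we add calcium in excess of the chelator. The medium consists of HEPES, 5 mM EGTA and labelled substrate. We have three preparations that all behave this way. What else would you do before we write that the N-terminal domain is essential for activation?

Your medium has almost no salt and nothing to replace the calcium that EGTA removes. Those polar lipids carry negative charge, and losing their counter-ions can eliminate uptake. Calcium would then rescue even an unregulated carrier, in every preparation.

Make fresh vesicles with 5 mM EGTA and about 3 mM ultrapure MgCl₂, using Chelex-treated buffers and calcium-stripped protein free of EDTA. Hold free magnesium near 1.5 mM in both assays, allowing for chelation, and include it during gel filtration and washing. The calcium assay needs about 6 mM CaCl₂ and only 1.5 mM MgCl₂, because calcium occupies the EGTA. Correct its pH after mixing.

Then delete the sensor domain. If calcium stimulates what remains just as much, your switch lies elsewhere. If this construct is silent without calcium, raise magnesium until uptake plateaus. Also test a folded mutant that cannot bind calcium. Your claim stands only if the wild type alone responds, judged by initial rates per incorporated protein.

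Vesicle destabilisation is an inferred explanation, so measure leakage before asserting it.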